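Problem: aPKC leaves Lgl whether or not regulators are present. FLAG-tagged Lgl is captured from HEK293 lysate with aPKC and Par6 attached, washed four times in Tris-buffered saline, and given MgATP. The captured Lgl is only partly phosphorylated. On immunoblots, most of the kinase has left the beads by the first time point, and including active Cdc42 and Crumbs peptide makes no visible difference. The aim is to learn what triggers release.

The four washes contained no nucleotide. A stalled kinase may hold ADP, whose slow departure regulators control. Washing can empty that pocket, letting ATP skip the regulated step.

Before seeking lost partners, preincubate half the beads with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only release stops falling. Without washing again, give both halves buffer, 100 µM ATP, regulators, or ATP plus regulators. Preloaded beads should need both for rapid release. This implicates nucleotide exchange only indirectly, so measure ADP dissociation before claiming that mechanism.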